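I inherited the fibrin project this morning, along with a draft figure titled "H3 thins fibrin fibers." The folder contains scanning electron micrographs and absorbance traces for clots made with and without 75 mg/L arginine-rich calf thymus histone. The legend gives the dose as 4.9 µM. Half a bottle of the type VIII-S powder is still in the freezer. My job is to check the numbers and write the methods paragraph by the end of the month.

I can see where 4.9 came from: someone divided 75 by 15.3, the mass of H3 in kDa. But that treats the bottle as pure H3, and I should expect mostly H4 and H2 variants in this product. So the title is a bigger problem than the arithmetic. I'll change the treatment to "75 mg/L mixed core histones" and copy down the lot number. If we want H3 in the title, I need to order recombinant protein and make new clots.

Could the thinning itself vouch for the reagent? No, this fraction can push diameter in either direction, and its turbidity response is no fingerprint either. The micrographs tell me only what our powder did in our buffer.

My expectation rests on one lab's characterization, so the leftover powder needs testing. I'll request LC-MS/MS, summed by family with each shared peptide used once. I'll also run a 15% SDS gel beside pure histones, in case H3's small tryptic fragments get overlooked. Only then can I quote an H3 concentration, as its measured mass fraction times 4.9 µM.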